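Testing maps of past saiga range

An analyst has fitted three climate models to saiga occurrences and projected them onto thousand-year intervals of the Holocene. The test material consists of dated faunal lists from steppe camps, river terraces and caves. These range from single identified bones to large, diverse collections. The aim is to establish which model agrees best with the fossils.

Fix thresholds on modern data and score every site. Then raise the required species count one at a time to about five or ten, stopping if presences or absences run short, and check that the ranking persists. Do not count on better discrimination. Where rich sites, with or without saiga, lie disproportionately in predicted habitat, filtering removes correct absences and missed presences together. Sensitivity and precision can rise while specificity, the true skill statistic and AUC decline. Support for this pattern is narrow, so compare the shares of rich and poor sites predicted suitable, separately for presences and absences.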